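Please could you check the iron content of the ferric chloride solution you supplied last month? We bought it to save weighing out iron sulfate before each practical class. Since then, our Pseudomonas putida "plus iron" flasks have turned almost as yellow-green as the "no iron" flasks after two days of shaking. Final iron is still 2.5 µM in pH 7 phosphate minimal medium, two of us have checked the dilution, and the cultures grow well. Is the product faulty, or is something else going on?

My best bet is the change of salt, though I can't verify your bottle's content from here. The yellow-green pigment is pyoverdine, which signals iron shortage. Ferric chloride hydrolyzes in dilute, unacidified solutions and forms poorly soluble hydroxides and phosphates at pH 7, so cells make pyoverdine to reach it. Fresh ferrous sulfate, presumably what you used, is more available and can keep pigment off for two shaken days at this dose without a chelator.

The simplest fix is to go back to it, using preweighed dry portions to save time. Dissolve, filter sterilize, and add it to cooled medium just before inoculation.

With the chloride, 2.5 µM can leave pigment on while growth stays good, so try 20 to 50 µM for a clear classroom contrast. Make any intermediate dilution in 10 mM HCl, then filter and add it the same way. If it precipitates, premix it with a tenfold molar excess of sodium citrate, and give the "no iron" flasks the same citrate.

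Strains may differ, so before the next class, compare fresh ferrous sulfate and the chloride at 2.5 and 25 µM, alongside a no-iron control. At 2.5 µM, I'd expect only the sulfate to suppress pigment, even with a sound bottle. If both suppress it at 25 µM, simply use that dose.

If only the sulfate works even at 25 µM, or the bottle shows haze or rusty sediment, request a lot assay or replacement. Check the label too, since reading a hexahydrate mass concentration as elemental iron gives nearly fivefold too little.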